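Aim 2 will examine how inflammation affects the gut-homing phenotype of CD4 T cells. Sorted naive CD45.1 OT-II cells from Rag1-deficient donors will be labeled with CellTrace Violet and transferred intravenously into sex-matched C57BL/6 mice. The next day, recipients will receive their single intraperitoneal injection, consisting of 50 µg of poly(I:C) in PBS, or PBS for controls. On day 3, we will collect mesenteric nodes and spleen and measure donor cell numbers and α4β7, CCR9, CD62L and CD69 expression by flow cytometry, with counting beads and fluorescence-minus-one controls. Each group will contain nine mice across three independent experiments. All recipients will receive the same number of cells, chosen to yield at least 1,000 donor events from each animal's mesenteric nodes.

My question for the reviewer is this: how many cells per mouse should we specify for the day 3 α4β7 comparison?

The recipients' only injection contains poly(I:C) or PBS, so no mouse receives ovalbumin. This is therefore a comparison of how inflammation affects naive bystander cells. Could the number transferred distort it? That would be a real concern after immunization, when precursor frequency can change priming and the resulting α4β7 phenotype. Here there is no cognate antigen, and Rag1 deficiency excludes second receptors that might recognize gut microbes. Poly(I:C) should act mainly through host cytokines, to which a small donor population will be exposed along with all the host's own T cells.

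The dose can thus be chosen for recovery, remembering that the cells will barely divide in three days in a full lymphoid compartment. If roughly 10% engraft and 5% of those lie in the mesenteric nodes, one million transferred cells would put about 5,000 there. Recovering and acquiring a third would give about 1,700 events. Those are planning assumptions, but they show that a transfer of 100,000 would risk falling far short.

I would specify one million viable cells per mouse, acquire the entire mesenteric node sample, and run the comparison as designed.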